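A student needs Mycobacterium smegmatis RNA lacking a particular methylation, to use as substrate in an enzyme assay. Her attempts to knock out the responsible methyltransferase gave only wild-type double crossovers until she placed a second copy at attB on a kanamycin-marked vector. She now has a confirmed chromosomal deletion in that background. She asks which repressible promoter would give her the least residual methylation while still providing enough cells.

**What should she do before choosing any promoter?**

She should try replacing the integrated copy with an empty, hygromycin-marked attB vector, alongside an equal amount of the same vector carrying the gene. She plates on hygromycin alone under her intended growth conditions, waits for late colonies and identifies the kanamycin-sensitive ones. PCR and a Southern blot establish whether the gene is completely gone.

**Why might this succeed when the knockout failed?**

Allelic exchange demands that a mutant form, hold its own among wild-type cells and withstand sucrose. A healthy null can miss one of those hurdles. By assuming that the enzyme is indispensable, she risks settling for partly methylated RNA when a null could supply cleaner substrate.

**How does the outcome determine her RNA source?**

If both vectors give comparable verified swaps per microgram, she can grow the null for RNA. If nulls are very scarce, she should first sequence them for suppressors. Repression becomes the right route if only the control exchanges, which supports essentiality, or if neither does, which leaves that question open.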